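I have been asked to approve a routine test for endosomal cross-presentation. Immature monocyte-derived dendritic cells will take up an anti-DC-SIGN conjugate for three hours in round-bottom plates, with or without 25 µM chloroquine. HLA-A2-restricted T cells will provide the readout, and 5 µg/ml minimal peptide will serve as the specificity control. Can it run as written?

I notice that we would declare everything downstream healthy from one large stimulus. Responses with spare capacity stay maximal even after much of that capacity has gone. In vascular muscle, inhibiting protein kinase A signalling can reduce phosphorylation yet leave the maximal effect on calcium intact, probably because a small pool of kinase is enough.

Our plentiful peptide probably needs only some of the HLA-A2, whereas the trickle from processing would feel any shortage. I would then give acidification too much credit. Indeed, three hours in 25 µM chloroquine can lower surface HLA-A2 on these cells with the peptide control unmoved, though the evidence is slim.

So I will amend the plan. We will stain HLA-A2 after each inhibitor under assay conditions, and add peptide titrated to match the conjugate's response. If staining falls, I cannot separate impaired processing from reduced display. Route assignments will rest on drugs that preserve HLA-A2 and viability, starting with epoxomicin, MG132 and a cathepsin S inhibitor. We will run them with and without simultaneous LPS at 100 ng/ml, which can make presentation of the same conjugate depend on proteasomes.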